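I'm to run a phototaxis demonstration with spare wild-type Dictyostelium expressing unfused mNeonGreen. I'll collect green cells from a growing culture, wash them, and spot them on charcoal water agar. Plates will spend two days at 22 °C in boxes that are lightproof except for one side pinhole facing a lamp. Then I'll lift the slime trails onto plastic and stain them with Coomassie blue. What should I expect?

Stray room light could confuse the slugs, but the boxes admit light from only one direction. I do notice a label being carried from growth into development, where altered protein turnover could erase it. With its C-terminus free, mNeonGreen can largely fade in slugs, perhaps through degradation, and anyone tracking by fluorescence could miss them.

That only misleads if fluorescence supplies the answer. I finish using it before starvation, and a dim slug leaves a stainable trail just as a bright one does. I expect trails heading broadly toward the pinhole.

For fluorescence imaging of slugs I'd check for the fading, as labs report it inconsistently, and put mNeonGreen ahead of a partner or use Achilles alone. For stained trails, I'll use the unfused mNeonGreen cells as they are.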